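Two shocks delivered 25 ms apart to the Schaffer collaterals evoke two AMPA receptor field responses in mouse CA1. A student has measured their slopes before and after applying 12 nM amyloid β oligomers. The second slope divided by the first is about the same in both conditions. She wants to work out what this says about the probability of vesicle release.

Each slope is roughly proportional to glutamate released times receptor availability. Dividing the mean slopes gives

PPR ≈ F × D,

where F is second-pulse release over first-pulse release, and D is the corresponding ratio of available receptors.

Higher release probability normally lowers F. If the first pulse desensitizes receptors, D is below one. Should oligomers desensitize susceptible receptors in advance, D could climb as F falls, leaving PPR constant. One product cannot determine two unknowns.

The main remedy is therefore a measurement with no receptor term. Compare FM1-43 unloading or pHluorin signals between oligomers and vehicle, and trust this over PPR. Release can increase at low doses like hers and decrease at higher ones.

A secondary remedy is to bring D near one with 100 µM cyclothiazide in both groups. If oligomers then lower PPR and enlarge the first response, increased release is supported.

The proposed shift in D is unreplicated, and labs dispute whether D is normally below one. Cyclothiazide can also change F, so measure its effect against drug-free slices recorded for equally long.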